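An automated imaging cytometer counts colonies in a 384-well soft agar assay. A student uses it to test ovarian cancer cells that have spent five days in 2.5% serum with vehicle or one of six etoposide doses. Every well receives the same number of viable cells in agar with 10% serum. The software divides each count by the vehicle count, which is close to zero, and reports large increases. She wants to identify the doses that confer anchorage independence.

Question 1. Why might these increases fail to show a new ability?

Answer. Low serum before harvest can suppress colony formation in competent cells, and full serum in the agar need not reverse it. Every dose shares the same possibly suppressed reference, however accurately the instrument counts. The effect has been described in just one line, so she must test it in hers.

Question 2. What should she add?

Answer. She should repeat the series with cells kept in 10% serum from seeding alongside the 2.5% series, or at least add a 10% vehicle arm. Timing, harvest, and viable numbers must match. If full-serum controls grow while viable low-serum controls do not, preculture lowered the baseline. If neither grows, she should check viability, the gel, and the line.

Question 3. What should replace the software's ratio?

Answer. She should calculate colonies per viable cell plated and subtract the serum-matched vehicle value at each dose, since division by nearly zero is unstable. A dose that raises efficiency at both serum levels supports a broader gain. One that exceeds only low-serum vehicle may preserve or restore existing growth.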